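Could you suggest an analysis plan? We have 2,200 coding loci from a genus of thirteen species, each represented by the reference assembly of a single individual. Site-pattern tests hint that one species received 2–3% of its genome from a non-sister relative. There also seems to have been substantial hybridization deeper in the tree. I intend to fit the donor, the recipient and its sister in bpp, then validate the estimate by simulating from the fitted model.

Your signal is only a few percent and rests on one sequence per species, while your triplet leaves out a major hybridization. In that setting, decisive support can appear or disappear as species and events are added. Your simulation would inherit the same omissions.

Start thirteen-species runs now, on a fixed tree, using random halves of the loci. Locate the deeper event and any other major ones, including between sisters, fitting both directions with `thetamodel = linked-msci`. Meanwhile, try several triplets and sets of about five that include the hybridizing lineages. Fit the five- and thirteen-species sets with and without those events.

For each direction, put a uniform prior on the introgression probability φ and calculate B ≈ Prior(φ<0.01)/Posterior(φ<0.01), repeating at 0.001. Values above 100 support the event, and values of 0.01 or less reject it.

Compare φ, intervals and B across every run. Claim introgression only if support holds throughout, including with all thirteen, and report conflict as unresolved. This instability is thinly documented, so the comparison is your check.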